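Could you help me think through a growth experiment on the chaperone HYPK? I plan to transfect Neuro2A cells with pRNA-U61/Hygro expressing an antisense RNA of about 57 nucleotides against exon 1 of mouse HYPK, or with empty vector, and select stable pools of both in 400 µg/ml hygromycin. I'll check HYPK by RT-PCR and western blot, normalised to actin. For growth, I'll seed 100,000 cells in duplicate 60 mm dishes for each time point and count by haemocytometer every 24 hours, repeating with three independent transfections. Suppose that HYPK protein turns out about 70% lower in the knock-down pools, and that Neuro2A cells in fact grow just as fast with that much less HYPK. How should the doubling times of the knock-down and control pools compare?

Let's start with what we've been given: the knock-down works, and losing 70% of HYPK doesn't slow these cells. Any difference in doubling time would then have to come from something else that separates the two pools.

The obvious candidate is the antisense RNA itself, which the empty vector doesn't control for. Could it silence another gene or trigger a double-stranded RNA response? To matter, it would have to alter growth persistently, by roughly 10 to 20% for us to see it clearly with a haemocytometer. A 57-nucleotide antisense generally needs substantial complementarity to suppress another transcript, and that transcript would also have to limit growth. A duplex of this length could in principle activate PKR, but we are expressing a single strand from a nuclear U6 promoter, which is far less provocative than delivering double-stranded RNA to the cytoplasm. Nothing here suggests an effect large enough to change our prediction.

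Next we might wonder about selection, since integration sites and hygromycin can both affect growth. But both pools carry the same backbone and face the same drug concentration. Pooling averages over integration sites, and three independent transfections make a consistent chance difference unlikely.

So we should expect essentially the same doubling time in the knock-down and control pools, with parallel lines when we plot log cell number against time. We'd fit the exponential part of each curve, so that small differences in attachment or final density don't get read as differences in rate. The conclusion would be that a 70% reduction in HYPK has no detectable effect on Neuro2A proliferation under these conditions.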